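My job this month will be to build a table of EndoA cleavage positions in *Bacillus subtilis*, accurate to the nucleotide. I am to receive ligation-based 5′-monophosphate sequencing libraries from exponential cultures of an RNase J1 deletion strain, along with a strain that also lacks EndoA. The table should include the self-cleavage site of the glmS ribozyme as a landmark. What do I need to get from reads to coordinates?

A quick peak list would put these cuts too far downstream and give them the wrong end chemistry. EndoA and glmS leave 5′-hydroxyls, which ligation misses. In *B. subtilis* without RNase J1, the first nucleotide after the cut, +1, is essentially empty, and the peak sits at +3. Some EndoA peaks shift by four or more nucleotides, so I can't just subtract two. Trimming by an unidentified activity is the likely explanation, though unproven.

First, I'll compare +1 and +3 at glmS and at expressed EndoA recognition sites. A peak must exceed both 10 reads per million coding-sequence reads and 7.5 times the background. For background I'll use the 90% winsorized mean, with extreme counts capped, of the downstream 50 nucleotides, skipping the nearest two.

Where +1 dominates, I'll leave the coordinate alone. An absent peak tells me nothing, so there I'll test expression and cleavage by Rend-seq, or end-enriched RNA sequencing. Where +3 or a later position dominates, I'll use Rend-seq to locate the cut.

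That means fragmenting for 25 seconds and selecting pieces of 15–45 nucleotides. Capture by cDNA circularization recovers +1, but doesn't reveal its chemistry. Shifted ends can appear too, so I mustn't count every peak.

Next, I'll map the upstream fragment's 3′ end, which stays at the cut. This takes Rend-seq with T4 polynucleotide kinase dephosphorylation in a strain lacking PNPase, RNase R, RNase PH and YhaM. Both mutant backgrounds show EndoA cleavage not seen in wild type, so I'll label the table by strain. Deleting EndoA removes original and shifted ends alike, so that control identifies only the enzyme.

If Rend-seq is unavailable, I'll first try phosphorylating the RNA before ligation and verify that +1 returns at glmS. Otherwise, I'll enter each cut where its 5′ and 3′ ends abut.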